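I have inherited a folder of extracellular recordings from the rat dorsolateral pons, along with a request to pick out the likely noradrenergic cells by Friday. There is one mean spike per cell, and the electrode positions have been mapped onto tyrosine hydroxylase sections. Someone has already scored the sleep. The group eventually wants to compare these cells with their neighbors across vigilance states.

What would actually set these spikes apart? Breadth alone won't, because an ordinary spike can be slow throughout. I can't count on a notch either, as many likely noradrenergic cells have none. I need to find troughs that arrive later than the first phase would predict.

So I'll give everything the same 0.3–3 kHz filter, turn the main peaks upward and fix one definition of onset. The time from there until the peak returns through zero is D2, and the time to the next trough is D3. Stretching a spike increases both equally in proportion, so D3/D2 should stay around 1.5 for ordinary cells. Anything beyond roughly 1.7 interests me.

That number is only provisional. Before opening the sleep scores, I'll plot D3 against D2, look for points above the main line, and place my cutoff in the ratio histogram's gap, if there is one.

Then I'll keep the candidates recorded among stained neurons and see whether swapping marginal cases changes the answer. Without individual labeling, I can only call them putative.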